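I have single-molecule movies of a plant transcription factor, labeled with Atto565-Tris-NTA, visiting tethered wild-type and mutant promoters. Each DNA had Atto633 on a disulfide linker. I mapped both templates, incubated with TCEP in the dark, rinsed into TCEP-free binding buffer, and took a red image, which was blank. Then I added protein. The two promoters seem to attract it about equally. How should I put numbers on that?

The standard analysis scores events at saved DNA positions and corrects for landings elsewhere. Its weakness is that it misses false binding caused by the mapping dye itself. That has been reported qualitatively for your dye pair, and is a concern whenever the dye or its bleached remains stay attached. Your TCEP step cleaved the linker, however, and the rinse carried the dye away before protein entered. You can use the standard analysis without redesigning the DNA.

Align the maps and movies, correct drift, and set a matching radius from your measured offsets. For each promoter, find the fraction f of positions visited. Apply identical criteria to empty locations to get b, then calculate (f − b)/(1 − b). Report the ratio of the corrected fractions, with uncertainty from replicate chambers.

If the ratio is close to one and the interval is narrow, conclude that the factor visits both promoters about equally under these conditions. Some DNA-binding proteins really do discriminate poorly in such assays.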